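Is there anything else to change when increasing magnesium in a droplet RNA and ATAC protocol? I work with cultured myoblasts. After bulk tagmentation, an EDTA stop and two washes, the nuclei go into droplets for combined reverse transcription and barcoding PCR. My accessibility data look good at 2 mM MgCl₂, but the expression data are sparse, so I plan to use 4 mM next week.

Go to 4 mM, but supplement the master mix with 1 µM decoy duplex that your primers cannot amplify and 0.5 µM 3′-blocked oligo complementary to the Tn5 adapter, both final in the droplet. Magnesium alone buys RNA at the expense of your ATAC fraction of reads in peaks (FRiP). The likely, though unproven, culprits are Tn5 and loose adapters that outlast your cleanup. The decoy diverts the enzyme, and the oligo stops adapters priming. Run unsupplemented 2 and 4 mM controls alongside. At equal depth, you want the former's FRiP with the latter's UMIs.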